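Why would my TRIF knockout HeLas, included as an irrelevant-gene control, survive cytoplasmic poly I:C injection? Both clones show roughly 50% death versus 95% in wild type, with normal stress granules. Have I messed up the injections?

Your injections are probably fine. Normal stress granules suggest that the poly I:C reached the cytoplasm and activated PKR, and two clones agreeing points to a real effect. TRIF isn't an irrelevant gene here: it is the adaptor for the dsRNA receptor TLR3, and can trigger apoptosis through RIPK1, FADD and caspase-8.

In HeLa, full, rapid killing needs both TRIF and PKR, even when poly I:C is injected. PKR arrests translation, depleting the short-lived caspase-8 inhibitor cFLIP and making the TRIF signal lethal. PKR alone kills only some cells, which fits your knockouts. The receptor is probably endosomal TLR3, although how injected RNA reaches it is unclear. It could leak from the needle into the medium, or possibly arrive from the cytoplasm through autophagy. TRIF may also act downstream of cytosolic helicases. A less likely explanation is clonal variation, worth considering if both clones share a guide and your wild type is the parental pool.

Next session, inject wild type and both clones with the same needle, alternating dishes and including fluorescent dextran to compare doses. Repeat with 100 nM bafilomycin A1, added an hour beforehand, and include buffer-injected controls. If it brings wild-type death down to about 50% without further protecting the knockouts or preventing stress granules, that supports endosomal signalling. To test leakage, expel the same amount beside wild-type cells without piercing them. Score nuclear IRF-3, since external poly I:C alone barely kills. A negative result argues against leakage but leaves endosomal sensing inside injected cells open. Follow everything to 24 hours if you can, since the knockouts may simply die later.

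The decisive test is restoring TRIF, using weak or inducible expression because overexpression itself kills cells. If that restores death, knock out TLR3 to see whether it is the receptor. Deleting PKR in your clones should remove the remaining death. If rescue fails despite confirmed expression, compare fresh knockout pools made with independent guides.

Meanwhile, use non-targeting or AAVS1-targeted cells as your control, and freeze early passages of both TRIF clones.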